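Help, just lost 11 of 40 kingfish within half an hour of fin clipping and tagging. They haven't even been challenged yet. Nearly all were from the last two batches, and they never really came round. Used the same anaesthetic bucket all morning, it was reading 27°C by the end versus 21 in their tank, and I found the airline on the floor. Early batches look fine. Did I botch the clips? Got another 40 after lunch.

It's very unlikely to be your clips. Deaths confined to late batches that never woke point to the bucket: warm, unaerated and fouled water holds little oxygen, and kingfish tolerate that badly. Heat also speeds anaesthetic uptake, so they probably went too deep, especially if you topped up the dose. Check the bucket's oxygen if you still have it, and look over the dead fish for bleeding or misplaced tags.

For the next 40:

- Mix a fresh bath from tank water, recheck the dose, and replace it about every ten fish.
- Keep it shaded and within 1 to 2°C of the tank. Standing it in flowing tank water helps.
- Clamp the airline in place and keep oxygen near saturation in the holding, anaesthetic and recovery tubs.
- Anaesthetise one or two at a time, so none lie waiting, and aim for under 30 seconds in air.
- Flush clean, oxygenated water over the gills of slow recoverers.

Call your vet or welfare officer before restarting, as this will need an adverse event report, and refrigerate the carcasses. Then do five fish and wait. If they're swimming upright within about five minutes, carry on. If not, postpone and check the stock solution and dose.

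Watch the late batch survivors overnight and note their tags, since this stress could affect their challenge results.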